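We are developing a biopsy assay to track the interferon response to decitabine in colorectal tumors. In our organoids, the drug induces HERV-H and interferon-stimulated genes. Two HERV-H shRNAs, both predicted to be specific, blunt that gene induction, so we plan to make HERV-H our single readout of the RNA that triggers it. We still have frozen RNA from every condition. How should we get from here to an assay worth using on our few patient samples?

Go back to the frozen RNA before committing to one marker. Your choice assumes that the hairpins lowered only HERV-H. Knocking down one endogenous retrovirus family can also lower distant ones, possibly because less double-stranded RNA means less interferon and NF-κB activity at their promoters. Specificity predictions cannot see this, and you could spend your biopsies measuring a minor source of the trigger.

Select about five other families that are expressed or drug-inducible in the organoids, making sure that some have no resemblance to your guides. Align and cluster the copies of each, design primers where each cluster varies least, and verify that HERV-H gives no product.

Put this panel on one plate with HERV-H. Include each shRNA and the non-targeting control, under both vehicle and decitabine, with no-reverse-transcriptase controls to reveal genomic DNA. Calculate the fraction remaining as 2^(−ΔΔCt), using stable reference genes and the treatment-matched control. Decide beforehand what decrease would matter, and treat a family as unaffected only if its confidence interval excludes that decrease.

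Let that result set the assay design. If the others stay level, HERV-H is a reasonable lead, with specificity shown among those tested. If they fall, the blunted response follows a reduction in several families, and all of them should go forward as candidates.

To narrow the candidates, pull down double-stranded RNA from fresh organoids and quantify each relative to input. Use strand-specific reverse transcription too, because much of an ordinary signal may be antisense.

The evidence that knockdowns spread this way is thin, and yours may not. Your two hairpins agreeing makes off-target silencing less likely, but both would trigger feedback. You can explore that unproven mechanism by blocking signaling in controls, which should lower the other families, and restoring it after knockdown, which should raise them. That test is unvalidated, so give the panel priority.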